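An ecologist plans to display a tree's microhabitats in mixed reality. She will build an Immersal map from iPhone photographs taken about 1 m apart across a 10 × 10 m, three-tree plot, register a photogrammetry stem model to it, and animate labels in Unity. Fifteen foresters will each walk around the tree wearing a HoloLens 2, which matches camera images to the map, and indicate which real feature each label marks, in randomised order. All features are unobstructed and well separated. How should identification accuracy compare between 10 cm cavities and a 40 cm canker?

If we imagine the foresters picking the wrong features even though the app reported successful localisation, the likely cause would be an offset between the hologram and the trunk. A fixed offset matters more for a small target: a label displaced by 8 cm misses a 10 cm cavity but still sits on a 40 cm canker. However, your task is to identify which feature is meant. With well-separated features, the error would have to approach half the distance to the next candidate, probably several tens of centimetres, before the choice became ambiguous.

Drift during the walk is one way to get such an offset, since a check at the starting point would miss it. But the HoloLens tracks its surroundings continuously, the path is only a few metres long, and matching images to the map can correct accumulated error. Bark and ground provide plenty of nearby texture. My rough expectation is an error of a few centimetres, occasionally around ten, which would be visible but would seldom point to another feature.

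The other step that successful localisation cannot verify is the registration of the stem model to the map. A nearly cylindrical trunk can appear to fit while being rotated or shifted vertically. On a stem of 25 cm radius, though, even a 10 degree rotation moves a label only about 4 cm. An error large enough to swap features should be obvious on one walk around the tree with the overlay showing, so it is unlikely to survive setup.

I would expect identification accuracy to be high, probably near ceiling, for both the cavities and the canker, with little or no difference between them. Labels may look less neatly centred on the cavities, but the foresters should still choose the right ones, and the plan can go ahead as described.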